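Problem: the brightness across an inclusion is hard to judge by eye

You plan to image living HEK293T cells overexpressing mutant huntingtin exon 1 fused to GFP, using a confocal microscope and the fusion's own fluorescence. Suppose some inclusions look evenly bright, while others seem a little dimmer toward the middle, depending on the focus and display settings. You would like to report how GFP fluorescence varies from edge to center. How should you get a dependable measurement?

Most people would first lower the laser power, collect a z-stack and draw a line profile through the middle. That is the right approach here.

Dim centers need extra care when the signal comes from an antibody. In formaldehyde-fixed HEK293T cells overexpressing mutant huntingtin exon 1, the antibody P90 produces rings on inclusions that the antibody PHP9 fills, so those samples are stained with both before a ring is interpreted. Your signal comes from a tag built into the protein. No antibody has to reach or recognize anything, so antibody choice cannot be shaping your image.

Set the laser and detector so that the brightest inclusion has no saturated pixels. With the pinhole at about one Airy unit, acquire a stack quickly enough that the inclusion stays in place. Select the plane in which it is widest, subtract background and plot intensity along a diameter. Work from the raw pixel values, which display settings do not alter. Repeat across cells with the same acquisition settings, and report the curves as edge-to-center profiles of GFP fluorescence.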